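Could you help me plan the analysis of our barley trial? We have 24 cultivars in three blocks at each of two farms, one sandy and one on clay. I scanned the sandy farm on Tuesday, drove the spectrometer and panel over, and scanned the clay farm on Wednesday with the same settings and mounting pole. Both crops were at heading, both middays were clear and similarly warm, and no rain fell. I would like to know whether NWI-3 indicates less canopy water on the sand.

You can compare the farms directly. Site comparisons of this index get into trouble when the readings come through different mirrors or gratings, which can leave an offset at 970 nm despite white referencing. That situation requires simultaneous readings of shared plots to establish a common scale. You carried one instrument between farms on consecutive days with the same setup, so there is no second configuration to correct.

1. Screen the spectra as you normally would. Remove saturated scans and any that your notes identify as shaded or off the plot, and check that the panel readings were steady.
2. Calculate NWI-3 = (R970 − R880)/(R970 + R880) for each scan. More negative values indicate more canopy water.
3. Average the scans within each plot. Repeated scans are subsamples, and counting them as replicates would overstate your precision.
4. Fit a mixed model with farm, cultivar and their interaction as fixed effects, and block within farm as a random effect. Inspect the residuals, and allow separate variances if one field is much patchier.
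5. Report the sand-minus-clay difference with its 95% confidence interval. An interval wholly above zero indicates less canopy water at the sandy farm. If the interaction is substantial, show the difference for each cultivar too.
6. Compare the result with your notes on ground cover. A thinner stand holds less water per unit area, so canopy size may be part of the explanation. Leaf water potential would help if you later want to make a claim about physiological stress.

Word the conclusion as a difference between these two farms at heading. With one field of each soil type, you cannot attribute it to texture alone. In the methods, state that a single spectrometer, panel and set of processing settings served both farms, and give the dates, times and sensor height.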